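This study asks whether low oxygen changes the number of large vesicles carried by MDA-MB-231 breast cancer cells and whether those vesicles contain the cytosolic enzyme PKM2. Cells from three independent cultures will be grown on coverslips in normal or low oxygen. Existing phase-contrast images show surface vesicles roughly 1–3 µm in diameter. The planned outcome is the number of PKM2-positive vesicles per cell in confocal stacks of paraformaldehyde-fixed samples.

We will permeabilize with 0.0015% SDS and 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, followed by a single gentle wash. All subsequent solutions will omit detergent. Conventional 0.1% Triton risks removing the objects being counted, since fixed macrophages can lose theirs at only 0.01% SDS plus 0.004% Triton.

Because these conditions derive from one macrophage line and one marker, a pilot will check attachment and confirm internal labeling against isotype and no-detergent controls.

Counts will be interpreted as lower bounds, as processing may still remove around half the vesicles and antibody may not enter every survivor. For each oxygen condition, retention will equal the transmitted-light count per cell after staining divided by the corresponding count just after fixation. Unequal retention will be flagged as a possible explanation for any group difference.

Both groups will be processed together. We will score vesicles larger than 0.5 µm, excluding bodies with DAPI-stained nuclear fragments. We will also report the proportion of cells bearing vesicles, because cells do not secrete in synchrony.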